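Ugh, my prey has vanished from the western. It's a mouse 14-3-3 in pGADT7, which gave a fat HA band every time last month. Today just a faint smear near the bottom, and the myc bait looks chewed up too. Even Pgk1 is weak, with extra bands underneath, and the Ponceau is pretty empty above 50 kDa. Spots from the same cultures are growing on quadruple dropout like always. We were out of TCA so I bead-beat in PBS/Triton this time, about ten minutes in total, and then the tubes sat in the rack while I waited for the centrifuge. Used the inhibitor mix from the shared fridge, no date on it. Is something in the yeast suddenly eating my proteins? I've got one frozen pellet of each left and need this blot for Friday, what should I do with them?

Your best bet is proteolysis during the prep. Bead-beating breaks open the vacuole, and its proteases had plenty of time in PBS/Triton, probably warm and with expired inhibitors. Damaged Pgk1 and an empty upper Ponceau show that everything was attacked, while normal growth on quadruple dropout says the fusions are fine in living cells. Pellets frozen before lysis should be fine too.

I'd use NaOH and hot SDS, which needs no TCA. Have the block at 95°C and the centrifuge free before taking the pellets out, and chip off half of each while frozen as a reserve. Resuspend about 2.5 OD units in 200 µl of 0.1 M NaOH, leave for five minutes at room temperature, spin for 30 seconds and remove the liquid. Immediately resuspend in 50 µl of 1× SDS sample buffer with fresh reducing agent and heat for five minutes. Spin and load 5 to 10 µl of supernatant. If the buffer turns yellow, add a microlitre of 1 M Tris base.

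Try it first on spare yeast, and run today's lysate alongside, plus last month's if any survives. Restored high molecular weight bands on Ponceau and a single Pgk1 band near 45 kDa will confirm the diagnosis. If last month's sample or the large ladder bands also look weak, check the transfer, though that wouldn't explain the extra small bands.

If degradation persists, borrow TCA and bead-beat the reserve in ice-cold 20% TCA, then wash the precipitate with cold acetone and dissolve it in sample buffer. For any future native prep, use fresh inhibitor cocktail plus 1 mM PMSF added just before lysis, and beat in 30 second bursts with rests on ice.

Start overnight cultures in −Leu/−Trp today from your double dropout plates. Diluted in the morning and harvested at an OD600 of 0.6 to 0.8, they'll give you fresh material tomorrow, so Friday won't depend on those last pellets.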